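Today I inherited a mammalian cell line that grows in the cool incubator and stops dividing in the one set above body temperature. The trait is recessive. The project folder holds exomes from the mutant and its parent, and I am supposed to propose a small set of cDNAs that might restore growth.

I should keep truncating variants and never penalize a gene for being dispensable at 37 °C. Heat can make a normally optional protein necessary, so searching only for fragile essential proteins could lose the answer. I will stain DNA, tubulin and actin at both temperatures, then rank new homozygous or hemizygous variants by how well each gene fits the defect. Since I cannot say how often nulls are responsible, conserved missense changes in essential genes get places too. After rescue, I will make a parental knockout in the cool incubator and see whether warming stops it.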